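# Making and confirming LDN-F in plants

During transient glycoengineering in wild-type Nicotiana benthamiana, a fucosyltransferase construct can abolish soybean agglutinin (SBA) binding while making limited LDN-F, GalNAcβ1-4(Fucα1-3)GlcNAc, and substantial fucosylated terminal GlcNAc. Reading signal loss as complete conversion then overestimates LDN-F. In any system, a lectin that needs exposed GalNAc cannot distinguish masked from missing GalNAc.

The construct determines the product balance, and the hybrid sialTnFucT9a gives this mixture. Enzyme specificity could explain this, but so could expression level or Golgi targeting. Whether GalNAc is never added or later removed is unknown.

These outcomes hold for the carrier protein kappa-5 with the GalNAc transferase CeGalNAcT, and could change with another carrier or host. In similar plant systems, start with the enzymes below and confirm each new combination once before functional work. Steps 2 to 4 are a workable way to do so.

1. Co-express the carrier and CeGalNAcT with Schistosoma mansoni FucTD or FucTE instead of the hybrid. Use each Agrobacterium culture at a final optical density of 0.1 to 0.5 in the infiltration mixture, and harvest apoplast fluid after five to six days. Expect LDN-F on most glycans, typically as a single motif, and no detectable fucosylated terminal GlcNAc.

2. Screen with 5 µg/mL SBA on plates coated with 10 µg/mL protein, then blot with anti-LDN-F antibody 290-2E6. Include a control without added fucosyltransferase throughout.

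3. Release glycans from purified carrier and label them with anthranilic acid. Record negative-ion MALDI-TOF spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion, which helps resolve some equal-mass structures.

4. Look for digestion-resistant fucosylated GlcNAc, 203 Da lighter than LDN-F. With core xylose and fucose, these appear at m/z 1657 and 1860, respectively.

SBA loss remains a sound first screen, and the hybrid is a valid positive control for suppressing binding or making some LDN-F. With purified LDN (GalNAcβ1-4GlcNAc) acceptor, purified enzyme, equal loading and no glycosidase activity, GalNAc cannot go missing, so signal loss does indicate fucosylation.

For plant-made material, decide from the spectra. If neither product appears, check carrier loading and transferase activity. If the lighter peak is substantial, report a mixture, or switch to FucTD or FucTE and measure again. If LDN-F dominates and the lighter peak is absent, keep the construct and monitor it by lectin and blot.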